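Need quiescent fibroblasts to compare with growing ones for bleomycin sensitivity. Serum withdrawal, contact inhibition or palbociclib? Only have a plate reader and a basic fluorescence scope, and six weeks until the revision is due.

I'd use serum withdrawal, with contact inhibition as confirmation. Starvation lets you match cell density, and agreement between the two shows the result isn't just a serum or crowding effect. Skip palbociclib, since it produces enlarged, G1-arrested cells that reviewers may not accept as quiescent.

Wash subconfluent cells twice and hold them in 0.1% serum for 72 hours. For contact inhibition, keep them confluent for five to seven days with regular feeding. Verify arrest with a 24-hour EdU label, aiming for under 5 to 10% positive, and check that they resume cycling on release.

Treat all groups for two hours in identical medium, starting with about 0.1 to 100 µg/mL bleomycin from one aliquoted lot. Wash, then replate everything at the same low density in full serum. Count crystal violet stained colonies after 10 to 14 days, normalising each group to its own untreated control. Keep the replating time fixed, because quiescent cells survive better if left to repair first.

If your fibroblasts clone poorly, count Hoechst-stained nuclei after five to seven days of regrowth instead. Avoid MTT or ATP readings on still-arrested cells, which can look resistant simply because they weren't growing.

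Use the first two weeks for a dose and EdU pilot, and start three staggered repeats in week three, leaving a little time for writing.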